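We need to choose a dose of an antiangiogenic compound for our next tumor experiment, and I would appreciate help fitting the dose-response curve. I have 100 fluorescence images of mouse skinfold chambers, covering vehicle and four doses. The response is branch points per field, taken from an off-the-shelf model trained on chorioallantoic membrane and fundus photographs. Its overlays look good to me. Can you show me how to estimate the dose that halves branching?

Check the thickest vessels at every dose before fitting anything. The model can turn one wide vessel into an elaborate network and count a single fork repeatedly. This adds little length and looks fine at normal zoom, yet counts can reach around ten times a manual count. If your compound narrows vessels, the curve could describe the loss of false junctions.

Work in this order:

1. Decide which vessels count, particularly capillaries, and hold both methods to that definition.
2. Select pilot images covering all doses and vessel widths. Outline regions around the widest vessels and one fine-vessel region. Have a single rater mark junctions without the overlay.
3. Follow each wide vessel at high zoom with the overlay on. It should carry one centerline. Loops, side-by-side tracks and cross-links within its lumen are errors.
4. Confirm that every real fork has just one marker.
5. Search for traced artifacts, then overlooked branches.
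6. Keep separate totals for false junctions inside vessels, duplicates, artifacts and misses.
7. Calculate automated/manual for identical regions at each dose. Plot manual minus automated against the mean of the two, once for branches and once for length. A downward slope means the excess grows with the count, so subtracting a constant won't work.

If false junctions are uncommon and the ratio is stable across doses, fit per-mouse branching as a fraction of vehicle and read off the dose giving 0.5. Otherwise, retrain or count manually before fitting. At roughly twelve minutes each, your images would take about twenty hours. Validated length is another option, although it would give you the dose that halves length. Merging markers or filtering junctions inside wide vessels is untested and would need checking on fresh images.

Do not divide by ten. That rough figure rests on sparse evidence and may partly reflect people leaving out capillaries, so let your own pilot guide the decision.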